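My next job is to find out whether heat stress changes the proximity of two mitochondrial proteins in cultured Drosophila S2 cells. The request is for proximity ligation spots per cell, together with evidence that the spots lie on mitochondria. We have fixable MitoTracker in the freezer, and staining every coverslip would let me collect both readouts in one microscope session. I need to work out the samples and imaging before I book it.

The count is the part I need to protect. In cultured human cells, practical experience is that MitoTracker-loaded samples have fewer spots, by an unknown margin. That could be the dye, or it could come from setting single planes against whole-cell projections. It does not tell me what fly cells will do, but it gives me reason to check before trusting stained counts.

That check would mean running dye and vehicle side by side, with and without heat, ideally three times, and counting whole-cell projections with identical settings. I would calculate the loss as 1 − (stained spots per cell / unstained spots per cell). It would have to be small relative to the heat effect and similar in both conditions.

This request does not need both readouts from one cell, though, so I can take the simpler precaution of seeding two sets and processing them together. I will also measure mitochondrial content, using immunostaining if heat alters membrane potential, since dye uptake depends on it.

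I will count spots per nucleus in dye-free whole-cell projections, with one threshold from negative controls, and show location in single planes from the stained set.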